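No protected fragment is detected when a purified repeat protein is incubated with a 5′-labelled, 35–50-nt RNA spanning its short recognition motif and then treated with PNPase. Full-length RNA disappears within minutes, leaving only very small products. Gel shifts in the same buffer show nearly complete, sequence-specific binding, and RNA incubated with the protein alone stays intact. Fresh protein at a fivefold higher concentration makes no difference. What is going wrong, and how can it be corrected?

Most likely PNPase loads on the RNA downstream of the motif and runs through the bound site. A gel shift reports occupancy, whereas an engaged, processive nuclease may displace the protein or exploit one brief opening. Extra protein does not lengthen the life of each complex, which fits your fivefold result.

1. End the RNA 0 to 1 nt after the complete motif, with a 3′ hydroxyl, and confirm that it still binds. Score full-length survival, which may be partial, against a no-enzyme lane, with BSA and nonbinding RNA controls. Some proteins do stop PNPase on tailed RNA, so check this explanation by digesting both designs together.
2. Reduce the challenge. Dilute PNPase 10-, 100- and 1,000-fold, work at 20 to 25 °C, and sample from 30 seconds to 15 minutes beside protein-free reactions. Also chase the complex with 100-fold unlabelled RNA in a gel shift. Loss within a minute supports rapid release, which lower salt may slow.
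3. Check the PNPase for contaminating nucleases, which could cut between the label and the protein and leave an invisible footprint. An RNA with a blocked 3′ end should largely resist clean PNPase. If it vanishes just as fast, change or repurify the enzyme. Probing a blot for the motif would reveal any unlabelled survivor.
4. Check where the motif sits. If it is right at the 5′ end, the protected piece could be among your very small products. Run a 20% urea gel with markers, or redesign with about 15 nt of native sequence upstream.

To map the site, try yeast Dis3 on the tailed RNA, or partial RNase I digestion. If nothing gives protection, the protein may need a partner to form a barrier, or may not act as one.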